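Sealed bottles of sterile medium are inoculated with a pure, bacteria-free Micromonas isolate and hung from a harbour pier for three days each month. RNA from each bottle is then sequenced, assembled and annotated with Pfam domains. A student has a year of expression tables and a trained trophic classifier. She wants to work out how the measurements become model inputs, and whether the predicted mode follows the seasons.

Let t(i) be transcript i's abundance in transcripts per million. A Pfam's measured expression is x = Σ k(i)t(i), summed over transcripts carrying that domain, where k(i) is 1 if the transcript is assigned to the species and 0 otherwise.

In community samples, reference matching sets k, so changing databases can change x and reverse the prediction. These bottles contain one organism, so k is always 1 and x = Σ t(i). No binning database enters the result.

She can therefore apply the model's usual feature selection and scaling, classify sufficiently complete profiles and compare months directly.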